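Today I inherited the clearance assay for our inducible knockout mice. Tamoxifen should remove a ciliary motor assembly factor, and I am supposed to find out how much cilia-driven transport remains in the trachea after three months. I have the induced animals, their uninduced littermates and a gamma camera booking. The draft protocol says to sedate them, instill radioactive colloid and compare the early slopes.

Sedated mice still exhale, and that alone could give me about 80% of control clearance with completely still cilia. Subtracting an immotile baseline won't help, since airflow barely contributes in healthy animals.

I'll therefore overdose both groups, confirm death, then instill and image straight away, with the bodies flat at 37°C. My readout will be 100 × induced slope/uninduced slope over about five minutes. Reports from different labs conflict, so I'll first check that normal mice keep most of their clearance after death and known immotile mice lose essentially all of it.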